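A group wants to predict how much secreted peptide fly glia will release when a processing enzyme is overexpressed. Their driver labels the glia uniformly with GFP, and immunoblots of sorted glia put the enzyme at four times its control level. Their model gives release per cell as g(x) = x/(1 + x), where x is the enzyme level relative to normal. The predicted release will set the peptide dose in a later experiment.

Start from what lysis does: it adds up the contents of the cells. Take N similarly sized cells, each with baseline amount a. After induction, a fraction f contains Ra and the remainder contains ra. The blot ratio is

B = [NfRa + N(1 − f)ra]/(Na) = fR + (1 − f)r.

Rearranging gives R = [B − (1 − f)r]/f. The blot cannot determine f. Neither can GFP, since a different protein may accumulate unevenly under the same driver.

To obtain f, stain the enzyme in induced and control glia matched to the blot samples. Count all glial nuclei using an independent marker, and score the share of cells exceeding a threshold set from the controls.

Mean release is then f·g(R) + (1 − f)·g(r). If the cells shift together, this reduces to g(4) = 0.80. If instead f = 0.2 and r = 1, then R = 16 and release is about 0.59. Against a baseline of 0.50, assuming uniformity would exaggerate the gain more than threefold. Weak induction can escape staining, so vary r and the threshold before choosing the dose.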